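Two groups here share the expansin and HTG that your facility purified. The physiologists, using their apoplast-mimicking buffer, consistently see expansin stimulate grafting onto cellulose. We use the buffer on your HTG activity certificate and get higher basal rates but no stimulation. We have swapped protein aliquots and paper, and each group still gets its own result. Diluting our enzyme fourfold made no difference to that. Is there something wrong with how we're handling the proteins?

Your handling is unlikely to be at fault. The swaps point to the buffer, and the dilution result argues against excess HTG hiding the effect. Compare the two recipes for these differences:

- My first suspect is pH. The certificate buffer is probably near HTG's optimum of 5.5, where basal grafting is fastest but expansin may add almost nothing. With bacterial EXLX1, stimulation tends to be strongest near 4.5, as in an acidic apoplast, and moderate at 6 to 6.8. The reason is unknown, and other expansins may differ.
- BSA or detergent in the certificate buffer can keep HTG from being lost on paper and plastic, raising basal activity. Expansin may provide the same protection in the physiologists' buffer and have nothing to add in yours. This is less likely, since EXLX1 can stimulate HTG even with excess BSA.
- Salt, calcium or a chelating buffer such as citrate may alter how either protein binds to the paper.

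Measure the pH of both complete mixtures in scaled-up mocks. Then have one person run both buffers side by side in triplicate, at their own pH and adjusted to the other's, each with no addition, expansin, or an equal mass of BSA. Include blanks without HTG, match the storage buffer carryover, and compare absolute incorporation as well as percentage gain.

If stimulation follows pH, both groups are right, and you can map it at 4.5, 5.5, 6.0 and 6.8. If BSA reproduces the stimulation, the effect is probably nonspecific protection. Otherwise, change your buffer towards theirs one component at a time. Should the original buffers behave identically in one person's hands, compare paper soaking, order of addition and washing.

Keep the certificate buffer for checking HTG activity, and use the apoplast buffer, with a BSA control, for physiological questions.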